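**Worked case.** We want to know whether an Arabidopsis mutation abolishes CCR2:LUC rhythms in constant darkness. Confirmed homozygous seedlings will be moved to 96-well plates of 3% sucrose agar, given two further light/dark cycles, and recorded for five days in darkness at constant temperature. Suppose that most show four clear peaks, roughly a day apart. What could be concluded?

The plan includes a holding period, and physiological changes acquired during one can last into the assay. For seedlings in these wells, extra light/dark cycles increase damping and failed fits, and delay phase by about an hour each. This misleads when a conclusion rests on the timing, strength or absence of a rhythm.

The present question, however, is only whether a rhythm survives. The two cycles may well have made it later and weaker, but neither change could produce four successive peaks in plants unable to oscillate. With light and temperature cycles absent during recording, those peaks have their usual meaning.

Fit the traces in the ordinary way, and conclude that the mutation does not abolish CCR2:LUC rhythms under these conditions. There is no need to repeat the experiment with a different transfer schedule.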